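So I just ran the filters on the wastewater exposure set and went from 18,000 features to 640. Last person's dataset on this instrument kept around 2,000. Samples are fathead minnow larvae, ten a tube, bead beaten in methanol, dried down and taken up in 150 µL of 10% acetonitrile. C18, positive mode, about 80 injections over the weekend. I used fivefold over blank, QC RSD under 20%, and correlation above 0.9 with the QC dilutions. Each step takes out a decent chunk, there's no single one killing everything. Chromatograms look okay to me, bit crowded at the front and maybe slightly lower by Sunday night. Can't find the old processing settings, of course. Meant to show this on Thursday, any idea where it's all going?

My best bet is the dilution filter, compounded by weekend drift. A 0.9 cutoff rejects real features that saturate or disappear at the lowest dilution, and your predecessor may not have used it at all. Try fivefold over blank and RSD under 30% alone. If that gives around 2,000, settings could explain the gap.

Next, plot QC intensities against injection order. If they slide, drop the conditioning injections and apply QC-based LOESS correction before calculating RSD. Check that gap filling is on, since missed peaks entered as zeros hurt both RSD and correlation. Then restore the dilution filter at 0.7 to 0.8, omitting the top level if it plateaus.

For the blank filter, use extraction blanks and check for carryover in any that followed samples or QCs. Also plot rejected features by retention time. A pileup at the front suggests ion suppression, which calls for more dilute extracts or HILIC next time.

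Before Thursday, inspect 20 rejected peaks per filter. If they're mostly noise, 640 may be right, and that's a usable dataset. Show the counts at each step and PCA under both strict and relaxed settings. Keep a separate list of features found consistently in exposed fish only, because wastewater compounds get diluted in the pooled QC and can fail despite being real.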